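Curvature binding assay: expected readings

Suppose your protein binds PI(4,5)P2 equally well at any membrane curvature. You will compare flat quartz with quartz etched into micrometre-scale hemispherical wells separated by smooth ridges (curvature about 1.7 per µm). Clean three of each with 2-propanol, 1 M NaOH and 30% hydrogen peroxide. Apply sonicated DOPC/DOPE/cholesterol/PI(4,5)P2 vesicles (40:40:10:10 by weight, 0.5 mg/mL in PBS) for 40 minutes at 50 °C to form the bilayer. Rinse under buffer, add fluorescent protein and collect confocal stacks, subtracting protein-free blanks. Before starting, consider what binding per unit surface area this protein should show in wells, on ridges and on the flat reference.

Sonicated vesicles adsorb to clean, hydrophilic quartz, rupture and merge into a bilayer that follows the surface. Gaps on ridges or in wells could mimic a curvature preference, but the shape would need sharp bends to cause them. Here the radius is about 0.6 µm, over a hundred times the bilayer's thickness and much gentler than that of the starting vesicles, so these smooth, identically cleaned features should coat like flat quartz.

Binding per unit membrane area should therefore be equal in wells, on ridges and on the flat reference, giving ratios near 1. Use the true surface area from your stacks, since a hemisphere holds twice the membrane of its circular footprint.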